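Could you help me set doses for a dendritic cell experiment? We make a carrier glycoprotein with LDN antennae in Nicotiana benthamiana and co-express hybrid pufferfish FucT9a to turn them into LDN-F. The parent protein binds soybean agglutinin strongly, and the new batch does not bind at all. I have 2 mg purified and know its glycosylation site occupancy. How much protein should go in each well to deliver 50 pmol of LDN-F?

Measure composition before setting doses. Lectin binding disappears when GalNAc is masked, but also when it is absent. FucT9a gives limited LDN-F plus substantial fucosylated terminal GlcNAc, which could also engage fucose receptors.

Release glycans with PNGase A and record mass spectra before and after digestion with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase. Both products survive, but fucosylated GlcNAc is 203 Da lighter. Base approximate doses on LDN-F's share of total glycan intensity after digestion, and report the side product separately. If it is abundant, switch to schistosome FucTD or FucTE, which give mostly LDN-F, and measure again.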